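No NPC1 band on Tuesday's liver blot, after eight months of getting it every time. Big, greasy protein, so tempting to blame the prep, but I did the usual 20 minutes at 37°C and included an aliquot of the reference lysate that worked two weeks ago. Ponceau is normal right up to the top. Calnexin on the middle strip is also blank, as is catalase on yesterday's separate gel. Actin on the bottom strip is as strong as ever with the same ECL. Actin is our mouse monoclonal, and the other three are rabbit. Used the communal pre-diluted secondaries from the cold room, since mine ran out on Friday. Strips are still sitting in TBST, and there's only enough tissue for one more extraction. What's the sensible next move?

Reprobe the strips you have with a different, known-good anti-rabbit HRP secondary, and leave the tissue in the freezer. The communal anti-rabbit is by far the likeliest culprit, since three rabbit antibodies have failed since you switched. The normal Ponceau and strong mouse actin show that transfer and ECL are fine, and a prep problem wouldn't explain losing the reference lysate too.

Borrow some concentrated stock that has worked this week and dilute it into fresh 5% milk in TBST at your usual strength, typically 1:5,000 to 1:10,000. Keep azide out, because it inhibits HRP. Wash the strips three times for five minutes, incubate for an hour at room temperature, wash again and develop. There's no need to strip them, and the primaries should still be bound. If you have to wait for secondary, they'll keep for several days in TBST at 4°C.

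While they incubate, mix a few microlitres of the communal anti-rabbit with ECL and image it, using the anti-mouse as a positive control. Little or no light means the HRP is inactive, perhaps from age, contamination or someone adding azide, or that the tube holds a different conjugate. If it glows, it could still be the wrong species or too dilute. To check binding, dot 1 µl of rabbit primary onto two scraps of nitrocellulose, dry and block them, then probe one with the communal secondary and one with the fresh.

If the bands come back weak or not at all, repeat the primaries overnight at 4°C with fresh dilutions, followed by the good secondary. That covers both antibody lost during soaking and a bad shared diluent. Should calnexin return but NPC1 stay blank, run the existing reference lysate on a new gel with another aliquot of NPC1 antibody before considering an extraction.

Once you've confirmed it, label the communal tube and tell the lab, as someone else is probably blaming their samples too.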